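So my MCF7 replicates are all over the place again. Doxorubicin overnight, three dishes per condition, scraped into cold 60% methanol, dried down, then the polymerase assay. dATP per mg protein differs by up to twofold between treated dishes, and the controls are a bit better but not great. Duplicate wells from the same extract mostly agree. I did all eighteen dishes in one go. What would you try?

I'd suspect the harvest first. Agreeing wells put most of the scatter upstream of the assay, and eighteen dishes leave plenty of time for pools to change while they wait.

1. Harvest two or three dishes at a time, mixing conditions and leaving the rest in the incubator. Rinse for seconds with cold PBS, drain completely and add methanol immediately. Check whether your old values track harvest order.
2. Check the denominator. Doxorubicin-treated cells can wash off, and methanol pellets redissolve unevenly. Dissolve the entire pellet in warm 0.1 M NaOH with 1% SDS and use BCA. If dATP per dish is tighter than dATP per mg, suspect the protein measurement.
3. Heat the methanol suspension at 95 °C for three minutes in securely capped tubes, then chill and spin, because cold methanol alone can leave enzymes active. Dry only until the liquid is gone and redissolve thoroughly.
4. Run high and low extracts at two dilutions, with and without a dATP spike. Poor recovery or disagreement after correcting for dilution indicates interference, so use less extract.

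Try six identically treated dishes before repeating everything, processing three immediately and three with your usual delay. If both sets still scatter, check seeding density and add doxorubicin from one batch of premixed medium.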